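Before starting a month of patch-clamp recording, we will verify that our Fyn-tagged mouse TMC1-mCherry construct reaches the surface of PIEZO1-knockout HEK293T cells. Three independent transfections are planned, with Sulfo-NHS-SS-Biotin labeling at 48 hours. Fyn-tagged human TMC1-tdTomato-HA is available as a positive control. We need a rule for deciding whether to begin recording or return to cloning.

Image the mouse construct beside mouse TMC1-mCherry lacking Fyn, and quantify each one's overlap with a plasma membrane marker. This comparison matters most because the tagged mouse protein biotinylates only weakly in this line, despite reaching the surface and producing mechanosensitive currents. The human protein labels well, so using it as the standard could condemn a working construct.

For imaging, coexpress EGFP-CAAX and acquire unsaturated confocal sections with matched settings. Fix background subtraction and thresholds before comparing groups. Calculate the Manders coefficient per cell as EGFP intensity in mCherry-positive pixels divided by total EGFP intensity, then average within each transfection. About half of the marker should overlap the tagged protein, compared with at most about 1% for the untagged control. This does not mean that half of TMC1 is at the surface.

Review the predicted structure for free extracellular lysines. One tentative explanation for the weak labeling is that six of the seven sit too near the membrane, while a salt bridge blocks K482.

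Biotinylate sister cultures of both mouse constructs. The human sample will show only that the reagent and pulldown work.

Next, isolate plasma membranes and blot equal amounts. Look for more TMC1 with Fyn than without it, allowing for a band in the retained control.

Will passing these checks guarantee inserted channels? It will not. Protein just beneath the membrane can overlap the marker, and the isolated fraction is imperfectly pure. If insertion itself is to be claimed, add extracellular epitope staining on unpermeabilized cells.

If biotinylation clearly separates the mouse constructs, keep it as the routine check. If neither labeling nor imaging separates them, troubleshoot delivery. If imaging separates them and fractionation agrees, begin recording regardless of the weak biotin signal.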